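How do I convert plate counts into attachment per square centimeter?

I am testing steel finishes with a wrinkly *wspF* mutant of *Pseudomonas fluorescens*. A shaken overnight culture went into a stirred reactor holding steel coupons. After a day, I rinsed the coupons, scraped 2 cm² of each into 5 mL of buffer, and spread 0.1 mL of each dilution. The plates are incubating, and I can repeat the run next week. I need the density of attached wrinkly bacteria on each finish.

With your volumes, CFU/cm² = colonies × dilution factor × (5 / 0.1) / 2. What matters most is which colonies you enter, because a culture started from a wrinkly colony may be well mixed two days later.

Smooth derivatives, probably carrying suppressors that spare them the cost of excess matrix, can multiply in the shaken preculture. Rinsing does not guarantee their removal, as they may attach alongside the producers. If a third of your colonies are smooth, using the total makes the wrinkly density 1.5 times too high.

Sort the current plates by colony type, then run the repeat this way.

1. Pick three or more wrinkly colonies to seed independent runs, giving each only one liquid preculture.
2. Disperse each culture so that you transfer aggregated cells as well as free ones. Try 10 seconds of sonication at 30% amplitude, adjusting after checking clumps and viability.
3. Plate what goes into the reactor. Without this sample, you cannot tell whether smooth cells accumulated before or after inoculation.
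4. Harvest as before, and examine the suspension under a microscope. A wrinkly clump makes only one colony, which exaggerates the smooth share.
5. Tally smooth and wrinkly colonies from both samples, with the ancestor grown for the same time as your reference.
6. Apply the formula to each coupon tally. Give total density, wrinkly density, and smooth / (smooth + wrinkly) per replicate, next to the inoculum's smooth fraction.
7. Restreak several smooth colonies to see whether they breed true. If you need their origin, sequence *wspF*. Suppressors keep your mutation, while true revertants and ancestral contaminants lack it.

The evidence for a large smooth minority is limited to one allele in a bead assay, so your reactor may differ. Also, the two types may compete or cooperate, so the wrinkly density does not predict a pure culture's performance.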